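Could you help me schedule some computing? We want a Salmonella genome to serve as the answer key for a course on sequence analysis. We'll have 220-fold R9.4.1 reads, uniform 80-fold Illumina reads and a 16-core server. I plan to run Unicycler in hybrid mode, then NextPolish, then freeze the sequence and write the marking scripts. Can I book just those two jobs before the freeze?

Before booking, consider that nothing in this schedule revisits the places your only polisher sees poorly. A correction method leaves behind the errors it can't recognise, however often it runs. It can therefore pay to exchange a few of those for many that it can recognise.

Unicycler's leftover errors are concentrated in repeats, where short reads probably can't be placed well enough to repair them. Expect several dozen errors to survive your plan. A student who got those bases right would be marked wrong. Long reads can probably repair many such sites, and the errors they introduce are mostly homopolymer indels that short reads readily remove.

Book three jobs: Unicycler, one round of medaka with your basecaller's model, and NextPolish. One NextPolish round often suffices, but allow time for four. The assembly will get much worse in the middle, with errors climbing from tens to a couple of thousand, before ending at about six. Don't abandon the run over that intermediate file, and if server time runs short, postpone the freeze until NextPolish has finished.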